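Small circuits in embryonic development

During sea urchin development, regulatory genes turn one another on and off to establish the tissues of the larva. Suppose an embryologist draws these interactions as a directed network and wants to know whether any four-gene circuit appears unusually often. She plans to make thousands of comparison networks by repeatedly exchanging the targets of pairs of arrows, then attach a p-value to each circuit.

A lone p-value would conceal two things that can decide her result: the particular random run and the quantity tested.

In directed transcription factor networks, two runs of 10,000 switched networks can yield p-values, extrapolated from z-scores, that lie many orders of magnitude apart. The likely reason is that each network is made from the previous one, so the sample holds less information than its size suggests. The effect is known for a subgraph in E. coli under NetMODE's switching schedule. An embryo's network should be assumed neither stable nor unstable.

The quantity matters because a circuit's count differs from its concentration, which is that count divided by the number of all connected subgraphs of equal size. Rewiring changes the denominator too. In bacterial metabolism, the two give considerably different p-values for some subgraphs.

The embryologist should first find out which quantity her program uses and make it retain the counts for each random network. She then performs four runs of 10,000 from identical input with different seeds, conserving every gene's incoming, outgoing and bidirectional degrees. For each circuit and each quantity, she overlays the four histograms and compares their means, standard deviations and verdicts. If they disagree, the first thing to try is more switching between samples, followed by a new comparison.

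Even matching runs do not justify tiny p-values derived from z-scores, since the random counts can be Poisson, binomial or multimodal. The fraction of random networks reaching at least the observed value avoids assuming normality, and resolves to about one in 10,000 here. Circuits with strongly correlated counts should be discussed together as related evidence.

Her final table should give every circuit a four-run range of empirical p-values for count and another for concentration, with "unresolved" entered wherever disagreement outlasts the extra switching.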